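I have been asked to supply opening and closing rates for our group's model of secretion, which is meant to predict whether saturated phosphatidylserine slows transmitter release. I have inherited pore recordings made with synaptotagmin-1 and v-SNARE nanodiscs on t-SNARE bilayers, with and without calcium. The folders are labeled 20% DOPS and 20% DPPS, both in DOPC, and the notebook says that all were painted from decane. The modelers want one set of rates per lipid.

Before fitting anything, I need to trust those labels. Decane is a poor solvent for DPPS, so that folder may describe membranes with much less than 20%. The model would then attribute their rates to a composition we never made. I cannot correct for an unmeasured shortfall, and borrowing DOPS rates would discard the chain packing being modeled.

That means new recordings for both lipids. I will disperse each mixture in water at 30 mM, add 1 µL of t-SNARE liposomes per 5 µL, and dry that droplet on the horizontal cup's aperture for 60 minutes in vacuum. Then I will mount the cup, fill the trans side, press the plug out and fill the cis side. Decane comes last, alone on a brush, to reseal. Nanodiscs go in after a cis exchange, a capacitance check and a quiet baseline.

My evidence for incorporation will be indirect. With 0.5 mM free calcium, synaptotagmin-1 should respond in DOPS but not DPPS, while synaptotagmin-7 should still respond in DPPS. I will check that before handing over any rates.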